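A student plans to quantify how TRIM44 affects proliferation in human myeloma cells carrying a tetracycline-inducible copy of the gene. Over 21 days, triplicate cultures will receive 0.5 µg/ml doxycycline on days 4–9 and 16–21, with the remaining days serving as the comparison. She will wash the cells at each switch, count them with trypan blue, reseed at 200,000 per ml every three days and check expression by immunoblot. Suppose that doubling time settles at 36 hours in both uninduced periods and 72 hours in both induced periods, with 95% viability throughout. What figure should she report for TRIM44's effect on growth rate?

I first convert doubling times into rates: 36 hours gives 0.46 per day and 72 hours gives 0.23 per day. With viability at 95%, that looks like slower division.

If this turned out to be wrong despite good blots and clean reversals, what would have been missed? I would look at doxycycline, which comes and goes together with TRIM44. It inhibits mitochondrial translation and can slow growth reversibly without killing cells, so none of her checks would separate the two. But it would have to halve the growth rate at 0.5 µg/ml, about 1 µM. Marked inhibition generally takes several to tens of micrograms per ml. At her ordinary induction dose, I would expect some metabolic change and little or modest slowing. Even a 10% drug effect would leave TRIM44 reducing growth by about 44%. Unusual sensitivity is possible, but it is an unlikely explanation for the whole result.

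Could the schedule mislead her instead? Uninduced cultures reach only about 800,000 per ml before reseeding, so crowding should be minor. Expression lags after each switch, but she is using settled rates, and the return to 36 hours argues against carryover or drift.

She should report that inducing TRIM44 reversibly reduces growth rate by about 50%, from 0.46 to 0.23 per day, which is a twofold increase in doubling time. Giving empty-vector cells the same doxycycline dose would confirm the attribution and measure any small correction, but I would expect the conclusion to hold.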